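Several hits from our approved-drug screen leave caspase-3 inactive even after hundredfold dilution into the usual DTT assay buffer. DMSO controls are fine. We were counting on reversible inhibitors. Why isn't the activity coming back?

Most likely the hits have modified the catalytic cysteine covalently. Caspase-3 is readily alkylated, approved-drug libraries contain plenty of electrophiles, and DTT won't reverse most of those adducts. It should reduce a simple mixed disulfide, provided it is fresh.

The next candidate is oxidation. Redox cyclers such as quinones generate peroxide with DTT and can oxidise the cysteine beyond rescue. Alternatively, a hit may be reversible but tight or slow to leave. A 10 µM preincubation still leaves 100 nM after dilution, so compare that with the IC50. Aggregating compounds can also denature the enzyme, making the loss outlast dilution.

I'd first repeat the dilution, preincubating at ten times the IC50 for 30 minutes, then diluting into substrate with fresh 10 mM DTT and 1 mM EDTA, which also deals with contaminating zinc. Read continuously for one to two hours beside a matched DMSO control. A rapidly reversible inhibitor should give about 90% activity straight away, a slow one gives an upward-curving trace, and inactivated enzyme stays flat. Z-VAD-FMK makes a useful irreversible control.

On the same plate, include preincubations with about 100 U/mL catalase or 0.01% Triton X-100, added before the compound. Protection by catalase points to peroxide, and protection by detergent points to aggregation. For hits that remain, desalt and get an intact mass. A compound-related shift on the large subunit indicates an adduct, while gains of 32 or 48 Da suggest oxidation. Confirm with fresh powder, since old DMSO stocks can contain reactive breakdown products.

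Drop the redox cyclers and aggregators, and rank any covalent hits worth keeping by kinact/KI. If reversibility is essential, retest your weaker hits with catalase and detergent present, favouring those whose potency doesn't change with preincubation time.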